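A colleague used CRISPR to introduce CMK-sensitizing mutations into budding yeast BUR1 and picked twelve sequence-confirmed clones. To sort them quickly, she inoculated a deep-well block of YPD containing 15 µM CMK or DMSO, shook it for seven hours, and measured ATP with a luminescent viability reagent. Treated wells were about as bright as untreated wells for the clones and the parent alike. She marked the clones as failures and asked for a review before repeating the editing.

Retest the clones as dilute spots on agar with 10 µM CMK before discarding any. The luminometer reports the ATP present after seven hours, but Bur1 activity in liquid can start coming back after roughly one division cycle. A good clone then has hours to grow and make a bright well. Agar can hold the same clone back for days. New kinase synthesis combined with loss of available drug probably explains the difference, although that has not been established.

For 500 mL of cooled, molten YPD agar, she should add 500 µL of 10 mM CMK in DMSO. A control batch gets 500 µL of DMSO alone. She should adjust all cultures to one density, prepare threefold dilutions reaching isolated colonies, and spot them on both media with the parent on every plate. The plates need daily photographs at 30°C until control colonies are distinct, normally two to three days.

She should then note how large the colonies are and how far down each series growth extends. Each clone's reference is its own DMSO row, because the edits may reduce Bur1 abundance or activity without any drug. As the kinase is essential, an acceptable clone grows on solvent and barely or not at all on CMK, while the parent looks alike on both. Unclear cases call for a CMK titration in agar.

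Passing clones need biochemical confirmation. She should sample log-phase cells, add 20 µM CMK, sample again at 15 minutes, and blot for the phosphorylated Rpb1 linker. Serine 2 of the C-terminal repeats is a less specific marker. Further samples out to 90 minutes will define the working window. For longer assays in the block, she can try replenishing CMK every 20–30 minutes, including in parent wells, and confirm suppression by blot.

Results elsewhere have been inconsistent, and the liquid growth and redosing evidence is qualitative, so she should run one clone in both formats to check the pattern here.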